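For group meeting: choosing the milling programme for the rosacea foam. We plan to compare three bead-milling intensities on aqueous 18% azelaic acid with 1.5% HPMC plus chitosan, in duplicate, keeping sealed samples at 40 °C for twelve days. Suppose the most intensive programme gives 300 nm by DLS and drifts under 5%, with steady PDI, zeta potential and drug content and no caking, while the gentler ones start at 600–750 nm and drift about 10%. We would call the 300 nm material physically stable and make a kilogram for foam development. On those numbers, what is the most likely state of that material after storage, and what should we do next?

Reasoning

Azelaic acid is unusually soluble for a nanosuspension candidate, at about 2 mg/mL in room temperature water and more at 40 °C. At 180 mg/mL most remains solid, but the dissolved pool can carry material quickly from small crystals to large ones. Taking an interfacial energy near 10 mN/m and ordinary small-molecule diffusion, a rough ripening estimate gives micrometre particles within hours and around ten micrometres or more by twelve days. HPMC and chitosan may slow growth, but holding 300 nm within 5% would require suppression by a factor approaching a million. Such a steady reading is therefore suspicious.

The measurement offers an explanation. DLS normally requires dilution by a hundredfold to a thousandfold, giving 1.8 to 0.18 mg/mL. Both are below solubility, and fine crystals would dissolve within seconds. Unless the diluent was saturated with drug, the remaining signal could come from polymer aggregates, chitosan complexes or milling debris. Harder milling could shorten the polymers and reduce that apparent size, reproducing the ranking of programmes. Even with saturated diluent, large crystals can settle out of the beam.

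The other observations do not resolve this. Steady drug content argues against degradation, and sealing makes evaporation a small concern, but assay is indifferent to crystal size. Zeta potential and PDI share the dilution problem, while a viscous polymer vehicle can hold coarse crystals without caking. Duplicates would simply repeat the artefact.

Most likely, the stored material is a suspension of micrometre-scale crystals, and the 300 nm value does not represent most of the drug. The dilution risk is close to certain with plain water, while the extent of growth is less sure. Hold the kilogram batch. Examine fresh and stored samples from all three programmes undiluted by polarised light microscopy, and size them by laser diffraction in filtered, drug-saturated medium at a controlled temperature. Choose the programme from those results.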